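Four degrees of extra warmth can erase a maize line's resistance to fungal toxin contamination, probably by weakening the kernel's defences. What strikes me in this reading is that the usual screen looks so fair. Every line gets the same temperature, yet that rewards the lines that happen to work best there.

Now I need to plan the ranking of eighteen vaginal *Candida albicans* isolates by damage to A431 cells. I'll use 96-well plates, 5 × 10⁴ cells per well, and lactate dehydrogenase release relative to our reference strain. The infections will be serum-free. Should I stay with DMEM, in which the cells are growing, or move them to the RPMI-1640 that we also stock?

My isolates are as mixed a collection as those maize lines, and whichever medium I pick becomes my screening temperature. Any strain that it suits badly will score below its ability. Keeping DMEM would spare the epithelium a change, but damage depends on the fungus making hyphae. I could end up labelling most of the panel harmless, reassured by an unusually filamentous reference.

Maize can't choose the bottle for me, but the known behaviour of vaginal isolates can: most filament poorly in serum-free DMEM and much better in RPMI. I'll serum-starve overnight in RPMI, then infect in serum-free, phenol red-free RPMI-1640 for 24 hours. Each well gets 500 yeasts, or one per 100 cells. First I'll pilot a few isolates, looking for hyphae, healthy uninfected monolayers and damage reproducibly above background.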